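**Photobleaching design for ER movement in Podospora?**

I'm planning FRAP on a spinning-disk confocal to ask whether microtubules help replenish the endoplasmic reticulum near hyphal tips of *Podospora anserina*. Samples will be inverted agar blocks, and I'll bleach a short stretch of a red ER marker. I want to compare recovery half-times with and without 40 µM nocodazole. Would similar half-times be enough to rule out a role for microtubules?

**Best answer**

They wouldn't, because changing the readout to FRAP doesn't change how the sample responds to the drug. Hyphae on those blocks retain bundles even in 175 µM nocodazole, and lose practically all of them shortly after receiving 350 µM. Those are by-eye assessments, and agreement between labs is patchy, so run your own test.

Put β-tubulin-GFP in the second channel and try about 30, 100, 175 and 350 µM, each with its DMSO control. Collect stacks through near and far hyphae on addition and after 15 to 30 minutes. Before every bleach in a treated sample, make sure that the cell shows diffuse tubulin. Skip any that still has bundles, and keep count.

Why would it take so much? The cause is unknown. Restricted entry, unusually stable bundles or low affinity could be responsible, or the agar may be diluting or slowing the drug. Your series will catch an insufficient dose in any of these cases.

Do the FRAP at the lowest concentration that clears, and if you need 350 µM, check for precipitate and for recovery after washout.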